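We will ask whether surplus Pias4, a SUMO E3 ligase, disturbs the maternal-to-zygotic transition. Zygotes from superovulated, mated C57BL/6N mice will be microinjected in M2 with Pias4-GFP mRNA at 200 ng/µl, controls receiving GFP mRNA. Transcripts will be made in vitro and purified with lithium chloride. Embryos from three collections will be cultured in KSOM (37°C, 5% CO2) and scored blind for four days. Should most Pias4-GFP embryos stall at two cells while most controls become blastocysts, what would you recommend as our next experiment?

I'll follow the RNA from the tube into the embryo. Lithium chloride precipitation leaves most free nucleotides behind but could carry over lithium, which can disturb early development. Washing the pellet removes most of it, and injecting a few picolitres into roughly 200 dilutes the remainder tens of times. The GFP transcript takes the same route, so healthy control blastocysts argue against lithium, injection damage or culture conditions causing the arrest.

Once inside, the RNA competes for ribosomes. At equal mass, though, the shorter GFP transcript supplies roughly three times as many molecules, making RNA load an unlikely explanation. The protein is where the groups really diverge. Pias4-GFP should enter the nuclei, where it could SUMOylate targets or simply occupy chromatin and binding partners. Either would be a real effect of surplus Pias4, but GFP alone cannot distinguish them. Finally, the two-cell score records arrest at the time of major genome activation without measuring transcription itself.

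I would accept that surplus Pias4-GFP blocks development and next compare it with a ligase-dead SP-RING mutant and GFP, checking for matched nuclear fluorescence between the fusions. Alongside development, I would measure ethynyl uridine incorporation, transcripts such as MERVL and Zscan4, and nuclear SUMO staining in age-matched two-cell embryos, before controls divide again. If only active Pias4 raises SUMOylation, suppresses transcription and arrests embryos, that supports excess ligase activity disturbing the transition. If the mutant also arrests them, I would pursue binding or sequestration.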